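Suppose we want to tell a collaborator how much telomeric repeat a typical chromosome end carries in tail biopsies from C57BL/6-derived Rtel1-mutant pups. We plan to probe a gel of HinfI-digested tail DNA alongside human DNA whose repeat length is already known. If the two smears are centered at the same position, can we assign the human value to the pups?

HinfI cuts outside the repeats, so fragment length F equals repeat length R plus attached DNA S. Equal fragments therefore imply:

R(mouse) = R(human) − [S(mouse) − S(human)].

The repeats match only if S does, which smear position cannot reveal. In mutant tail, mean F can exceed sequenced median R by around 10 kb, with S the likely main contributor. Matching smears can hide much shorter mouse repeats, although the sole known instance involves two fibroblast lines.

Therefore, measure R directly by NanoTelSeq long-read sequencing of 10–20 µg of high-molecular-weight tail DNA, and report that median.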